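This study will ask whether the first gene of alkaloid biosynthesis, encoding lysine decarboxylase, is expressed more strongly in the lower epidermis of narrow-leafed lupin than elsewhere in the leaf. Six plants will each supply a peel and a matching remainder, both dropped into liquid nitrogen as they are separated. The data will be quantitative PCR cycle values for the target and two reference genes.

The analysis will be a standard paired comparison. Lupin peels can mislead when incubated for precursor feeding, since six hours in B5 feeding medium leaves them with hardly any alkaloid. These samples are frozen on separation and never enter medium, so that concern does not apply.

We will normalize the target to the reference genes, calculate the log ratio of peel to remainder for each plant, and report the mean with its confidence interval. The remainder will be described as including the upper epidermis. Peeling will proceed as planned.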